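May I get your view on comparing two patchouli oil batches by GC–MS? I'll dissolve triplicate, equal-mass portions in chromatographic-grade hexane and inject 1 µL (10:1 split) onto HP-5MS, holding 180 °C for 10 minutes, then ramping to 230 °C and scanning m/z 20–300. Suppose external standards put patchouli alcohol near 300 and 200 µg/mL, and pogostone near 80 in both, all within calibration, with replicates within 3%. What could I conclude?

You could conclude that the first batch contains about 1.5 times as much patchouli alcohol per gram of oil as the second, and that their pogostone contents are indistinguishable at your precision.

Since you're using equal masses, made up to the same volume, the solution concentrations translate directly into relative contents. The gap in patchouli alcohol is 100 µg/mL, while 3% scatter amounts to only about 6 to 9 µg/mL, and both values lie within your calibration. That is a clear difference. For pogostone, a difference of a few percent could go unnoticed, but a substantial one would not.

Could the hexane be contributing to either peak, given that your scan goes low enough to pick up its ions? It would have to supply something that elutes with your analytes. Hexane boils at about 69 °C, so on a column starting at 180 °C it passes through essentially unretained, along with its isomers and other light impurities. Patchouli alcohol and pogostone, with molecular masses of 222 and 224, emerge well after that solvent front. Heavier residues in chromatographic-grade hexane are at most a few parts per million in total, which is tiny beside 80 to 300 µg/mL. The same solvent also goes into both batches, so it couldn't create a 100 µg/mL difference between them. I'm comfortable taking the peaks at face value.

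To report the contents, multiply each concentration by the final solution volume and divide by the mass of oil. If you dissolved 10 mg in 10 mL, for example, the batches would contain 30% and 20% patchouli alcohol by mass, with about 8% pogostone in each.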